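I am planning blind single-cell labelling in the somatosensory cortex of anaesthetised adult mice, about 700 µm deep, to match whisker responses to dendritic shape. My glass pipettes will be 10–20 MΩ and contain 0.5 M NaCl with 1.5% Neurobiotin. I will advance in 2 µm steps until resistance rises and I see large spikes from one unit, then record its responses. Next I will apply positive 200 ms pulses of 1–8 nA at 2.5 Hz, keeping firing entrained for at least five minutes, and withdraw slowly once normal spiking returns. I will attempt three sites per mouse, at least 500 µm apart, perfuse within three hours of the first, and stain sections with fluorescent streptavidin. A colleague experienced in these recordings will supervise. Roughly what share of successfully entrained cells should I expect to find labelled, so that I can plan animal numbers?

Entrainment is the best sign you can get during a juxtacellular recording that tracer is entering the cell, because firing that follows your pulses shows that current is passing through its membrane. By counting only entrained cells, you have already set aside the hardest step. Your pipettes, solution and currents are conventional, and five minutes is normally enough to fill a soma and its dendrites. Most of the current will be carried by salt ions, but that is equally true wherever this recipe is used.

The pulses that let Neurobiotin in can also injure the membrane, so that the cell leaks or dies. Would that remove many of your fills? You are using nanoampere currents, waiting for normal spiking to return and withdrawing slowly, with someone beside you who can recognise a deteriorating cell. I would allow for occasional losses, but no large penalty. Three hours is also short enough that breakdown of the tracer should be minor, while even the last cell needs relatively little time for dendritic filling.

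Depth should not hinder staining, since streptavidin will be applied to sections. Sites 500 µm apart should let you assign somata to recordings even where their dendrites overlap. Now and then a neighbour will take up tracer too, making a site ambiguous, and some trees will be faint or damaged in sectioning. Those problems mean that fewer cells will be usable for morphology than are visibly labelled.

I would expect about 80% of well-entrained cells to be found labelled, with 60% to 90% plausible while you learn. That is an estimate from how the method works, and your own handling will move it. Go ahead with the protocol unchanged, and budget on about 60% giving an unambiguous, reconstructable cell. Three attempts will not always produce three entrainments, so if you average two, you will get about 1.2 usable cells per mouse, or roughly seventeen mice for twenty cells. Update that number once you have the histology from your first four or five animals.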